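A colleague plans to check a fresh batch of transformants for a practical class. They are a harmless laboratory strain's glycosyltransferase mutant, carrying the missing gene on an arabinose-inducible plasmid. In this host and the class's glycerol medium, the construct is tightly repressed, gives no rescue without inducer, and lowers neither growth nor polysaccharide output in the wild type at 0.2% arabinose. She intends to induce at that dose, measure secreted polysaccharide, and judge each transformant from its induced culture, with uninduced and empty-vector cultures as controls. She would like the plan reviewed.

The plan is sound. The thing to look for in a design like this is a plasmid that rescues without arabinose and then loses the rescue on induction. That happens to secreted polysaccharide when the Erwinia amylovora gene EAMY_2231 is supplied from pBAD18, and inducing that construct lowers the wild type's output as well. Reading only the induced culture then makes the correct gene look wrong.

Her construct gives no rescue uninduced and does no harm induced, in the host, medium and dose she will use. There is no uninduced rescue to overlook, and only the induced culture tests the expressed gene. She should proceed as follows.

1. Start independent cultures of each transformant, along with the mutant and the wild type carrying empty vector. Maintain antibiotic selection so that the plasmids are retained.
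2. Use the usual glycerol medium without glucose, since glucose would repress the promoter she wants to switch on.
3. Split the cultures at matched starting densities and add arabinose to 0.2% (w/v) to one half. A hundredfold dilution of a 20% stock gives that concentration.
4. Harvest everything at the same time, record cell density, pellet the cells, and assay polysaccharide in the supernatants.
5. Compare each induced transformant with the induced empty-vector mutant, which marks no rescue, and the induced wild type, which marks full rescue. Her uninduced cultures show that recovery depends on turning the gene on.

She has no need for a dose series or a further test of overexpression in the wild type, because the construct's behavior under these conditions is already known. She should judge from the induced cultures, as proposed, and give the class the transformants whose secretion is reproducibly restored.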